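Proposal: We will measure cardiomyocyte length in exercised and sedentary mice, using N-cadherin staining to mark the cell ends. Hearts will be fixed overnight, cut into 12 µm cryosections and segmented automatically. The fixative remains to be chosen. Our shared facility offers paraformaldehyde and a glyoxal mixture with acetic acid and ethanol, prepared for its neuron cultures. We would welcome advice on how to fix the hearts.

Review: One of your options was developed for a different kind of specimen. Such recipes arrive as a package, and ingredients that suited the original material get copied without anyone asking whether the new material tolerates them.

Here the doubtful ingredient is acetic acid. In mouse heart, even 0.8% lowers N-cadherin signal-to-noise about sixfold relative to plain glyoxal, for reasons that are unknown. Overnight paraformaldehyde does about as badly. With either option, your software could miss faint discs, join neighbouring cells and overestimate length.

Please specify plain 3% glyoxal, made from 3.75 mL of 40% stock and 46.25 mL of PBS, with no acid or ethanol. Perfuse the left ventricle with PBS and then fixative, and immerse overnight at 4°C. The evidence is limited, so include a pilot with both 15-minute and overnight paraformaldehyde controls, dividing peak by valley intensity across the discs. If you want to consider the facility's additives, test each separately against the plain solution before admitting it to the protocol.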